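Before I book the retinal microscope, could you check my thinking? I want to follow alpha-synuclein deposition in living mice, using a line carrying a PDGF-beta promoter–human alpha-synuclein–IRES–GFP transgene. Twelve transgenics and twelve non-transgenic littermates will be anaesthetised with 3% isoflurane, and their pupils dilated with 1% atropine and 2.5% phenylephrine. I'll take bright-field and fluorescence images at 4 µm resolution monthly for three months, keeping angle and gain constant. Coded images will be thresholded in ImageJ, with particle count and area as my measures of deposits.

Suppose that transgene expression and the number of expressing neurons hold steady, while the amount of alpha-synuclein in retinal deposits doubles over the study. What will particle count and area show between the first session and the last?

Your microscope will be responding to GFP, so the first thing to check is how GFP relates to alpha-synuclein in this line. An IRES lets ribosomes start a second, separate protein on the same mRNA. Your mice therefore make untagged alpha-synuclein and free GFP, with no fusion at any stage. The GFP fills expressing cells and reports transgene expression, but it has no reason to follow alpha-synuclein into deposits.

Imagine that these retinas had no deposits at all. You would still see bright dots, because neuronal cell bodies are roughly 10–20 µm across and readily resolved at 4 µm. ImageJ would count them as particles, and their absence from non-transgenic littermates would make them look convincingly specific. Those littermates control for autofluorescence and optical artefacts, but they can't distinguish a deposit from a healthy GFP-filled neuron.

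Could deposition change the picture indirectly? Aggregates might trap a little GFP, or stressed neurites might swell, but either effect would have to create many new objects above threshold to rival the labelled cell bodies, which is unlikely. Lens clouding under anaesthesia and differences in focus could shift the measured area between sessions, but those changes would be unrelated to deposit load.

With expression and neuron number steady, you should expect particle count and area to stay essentially flat from first session to last, even though deposited alpha-synuclein doubles. I wouldn't book the microscope for this purpose with this line. First confirm the construct from its map, or with an anti-GFP blot, where free GFP runs near 27 kDa and a fusion near 41 kDa or slightly above. For live imaging, you need a true alpha-synuclein–GFP fusion line, with its puncta validated histologically. With your current mice, stain retinal whole mounts from staged cohorts for phospho-Ser129 or proteinase K-resistant alpha-synuclein.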